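Scoring parasite vacuoles for a host defense protein is intended to show whether a kinase keeps that protein away. Yet a vacuole stripped of much of it still scores positive, and heavy induction can obscure the effect, possibly by swamping the kinase.

Feeding tests in mice can miss a weakened appetite receptor, because a generous dose of activator produces the maximum response anyway. In each case, the score levels off while the quantity of interest is still changing.

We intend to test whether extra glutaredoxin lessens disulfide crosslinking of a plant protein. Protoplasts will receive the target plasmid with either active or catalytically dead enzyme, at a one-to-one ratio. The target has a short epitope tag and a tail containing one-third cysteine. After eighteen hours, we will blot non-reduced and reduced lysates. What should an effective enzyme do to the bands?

An assembly with many connections can lose most of them and stay assembled, so this score may level off too. Like the depleted but positive vacuole, or the fully responding mouse, a subunit with one remaining disulfide probably looks unchanged. An effective enzyme could leave the non-reduced lane all oligomer and be judged inactive.

Partial reduction should expose the effect, with active-enzyme samples releasing monomer at lower doses.

1. Cap free thiols with N-ethylmaleimide at lysis.
2. Start with 0, 1, 4, 10 and 30% β-mercaptoethanol. Such tails can partly withstand the 4% that fully reduces most proteins.
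3. Keep protein concentration, incubation time and heating identical.
4. Compare oligomer fractions where the dead-enzyme control shows both monomer and oligomer, and confirm at that dose with independent transfections.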